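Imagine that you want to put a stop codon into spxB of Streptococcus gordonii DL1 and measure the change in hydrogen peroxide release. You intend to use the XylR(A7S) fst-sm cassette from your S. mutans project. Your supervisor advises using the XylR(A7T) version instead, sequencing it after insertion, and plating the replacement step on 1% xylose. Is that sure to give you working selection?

1. What would happen with your original cassette?

Unedited cells would grow freely on xylose. A7S gives essentially no selection here, although it matches A7T in S. mutans.

2. Will the advice work?

Yes. An intact A7T cassette selects about a thousandfold at spxB in DL1. That assurance does not extend to new strains or loci, where you must measure selection.

3. What should you do?

Insert A7T and sequence all of it to exclude unplanned mutations. Then skip the allele comparison, select on 1% xylose, and confirm your stop codon.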